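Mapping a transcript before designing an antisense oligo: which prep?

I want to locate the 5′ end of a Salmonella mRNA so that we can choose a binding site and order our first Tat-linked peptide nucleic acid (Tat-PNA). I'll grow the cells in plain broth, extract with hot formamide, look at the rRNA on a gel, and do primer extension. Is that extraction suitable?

Best answer: Yes. The trouble with hot formamide arises when Salmonella has been treated with Tat-PNA before extraction. The 23S and 16S bands then shift, which is why lysozyme and RLT buffer are the default for conjugate-treated cells. Your conjugate hasn't even been ordered, and your cells will see only broth, so it cannot affect either the cells or their RNA. Hot formamide works well on untreated Salmonella. Use your normal extraction, read the gel as you always do, and go on to the primer extension.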